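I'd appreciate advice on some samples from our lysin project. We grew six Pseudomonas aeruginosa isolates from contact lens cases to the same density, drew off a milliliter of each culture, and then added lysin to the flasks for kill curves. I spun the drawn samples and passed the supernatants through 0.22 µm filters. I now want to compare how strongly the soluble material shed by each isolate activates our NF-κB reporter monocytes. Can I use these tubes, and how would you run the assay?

Yes, use the filtrates. Filtering becomes a concern when bacteria have been killed by a lysin, which is suspected of binding their inflammatory components into aggregates that stay on the membrane. You took your samples before the enzyme went in, so they cannot contain such complexes. Filtration is the normal way to collect shed soluble material, and it removes live bacteria that could kill your monocytes.

Prepare several dilutions of each filtrate. In triplicate, combine 20 µL with 180 µL of medium containing around 50,000 reporter cells, and read the plate after 20 hours. Use uninoculated broth, filtered and diluted identically, as the vehicle, because broth can stimulate the cells by itself. Add a known agonist to confirm that the reporter responds, and measure viability, since Pseudomonas secretions can injure monocytes and depress the signal.

Divide each reading by its matching vehicle reading, and compare isolates at a common dilution where the response is linear and the cells are healthy. Repeat with independent cultures, and report the values as activation by culture filtrate.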